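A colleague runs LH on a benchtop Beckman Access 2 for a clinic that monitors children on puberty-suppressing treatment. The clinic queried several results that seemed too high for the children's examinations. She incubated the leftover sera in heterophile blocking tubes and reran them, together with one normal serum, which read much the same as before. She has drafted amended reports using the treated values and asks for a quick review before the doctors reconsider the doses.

Most people would do as she did and trust the blocked repeat, but these reports should be held. On this assay, the tubes themselves can raise LH. Most sera barely move, while a substantial minority jump roughly 2- to 40-fold, enough to mimic treatment failure. One steady control can easily miss that. The suspected, unproven cause is the blocker's mouse antibodies interacting with goat anti-mouse complexes on the assay particles, which the Access 2 shares with the larger DxI.

She should measure untreated and treated aliquots on both her analyzer and a Roche Cobas, adding several interference-free sera. For each pair, she should divide treated by untreated LH and flag changes beyond 2.8 times the replicate coefficient of variation. Untreated pairs will show the usual bias between platforms.

A rise confined to Beckman points to a tube artifact and must never be issued as corrected LH. A fall into agreement with Roche suggests real interference. Untreated results that disagree beyond the usual bias need further investigation, whatever blocking showed.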